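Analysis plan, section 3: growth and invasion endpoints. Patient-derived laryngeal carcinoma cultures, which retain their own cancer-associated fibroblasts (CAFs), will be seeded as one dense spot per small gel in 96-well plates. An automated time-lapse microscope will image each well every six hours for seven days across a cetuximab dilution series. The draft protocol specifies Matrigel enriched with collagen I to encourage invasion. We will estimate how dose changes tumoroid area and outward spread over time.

Each area value comes from outlining cells on a gel, so it reflects movement of the gel as well as growth. In densely spotted head and neck cultures containing CAFs, collagen-enriched gels contract and break down at about day five. The software would record a shrinking outline, which could be fitted as a cetuximab response. More frequent imaging cannot restore the lost days.

We therefore amend the protocol to omit collagen. Because Matrigel with ordinary serum medium gives small, non-invasive tumoroids, invasion will be driven by the medium.

Each well will receive 30 µL of pure 4 mg/mL Matrigel, set for two hours, followed by 5,000 cells at one point on the surface. Both expansion and assay will use complete Endothelial Cell Growth Medium 2 mixed 1:1 with CAF-conditioned DMEM/F12 containing 10% serum. This format supports large, invasive tumoroids on intact gels for seven days.

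Spread will be reported as invasion in Matrigel, since no collagen fibres are added. Dose effects will be fitted to the full seven-day curves from these wells.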